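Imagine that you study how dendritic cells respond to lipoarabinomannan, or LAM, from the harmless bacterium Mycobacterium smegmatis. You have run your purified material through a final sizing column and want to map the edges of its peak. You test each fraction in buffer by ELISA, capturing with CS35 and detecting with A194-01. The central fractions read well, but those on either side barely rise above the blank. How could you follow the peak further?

Deacylate an aliquot of each fraction. Try 0.25 N sodium hydroxide for two hours at 37 °C, then neutralize and desalt. Intact LAM seems the safest choice, but succinate and other esters probably hide many of the arabinan ends these antibodies need. Removing them can bring saturation down to roughly a tenth of the concentration. Yes, you lose the anchor's fatty acids. That hurts adsorption to plastic, but here an antibody does the holding. Your species may behave differently, so first titrate one strong fraction, treated and untreated, at equal carbohydrate concentrations.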